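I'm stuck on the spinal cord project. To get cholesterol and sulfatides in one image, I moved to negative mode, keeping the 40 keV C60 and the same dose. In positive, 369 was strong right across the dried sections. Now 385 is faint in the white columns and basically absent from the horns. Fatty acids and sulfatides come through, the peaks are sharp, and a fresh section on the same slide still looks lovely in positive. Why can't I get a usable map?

Most likely, cholesterol just ionises too poorly in negative mode with C60. It readily loses water to give positive 369, but this beam makes very little deprotonated 385, so at the same dose only the cholesterol-rich white columns show up. Your sharp peaks and good sulfatides argue against charging or tuning, and the fresh section argues against cholesterol loss from the slide.

The best beam depends on polarity. For both lipids in one negative image, use water clusters if you have access, as they enhance ionisation of 385 and intact lipids. Start near 0.35 eV/u (about 11,000 molecules at 70 keV) and check the horns on a spare section. Ar/CO2 clusters are unlikely to help, since they also give weak 385 in grey matter.

With only C60, I'd take two scans and overlay them:

- Run positive first on a fresh area, at your usual dose, for 369.35.
- Switch to negative without moving the stage, keeping the same field and pixel size. Sum the sulfatides at 888.6, 890.6, 904.6 and 906.6.
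- Align the images on the tissue edge and central canal, since switching polarity can shift the field. If the first scan weakens the sulfatides, reduce its dose or use adjacent sections.

If your negative scans were on areas you'd already imaged, depletion could be contributing. Cholesterol migrates to the surface of dried sections, and C60 can strip that enriched layer. To check, run negative and then positive on an untouched area. Faint 385 followed by strong 369 confirms poor ion yield, while a much better 385 points to the earlier scan.

If it must be a single C60 acquisition, try three to five times the dose with 2 × 2 or 4 × 4 binning. That may recover the columns, but probably not the horns. Alternatively, stay in positive and use the sodiated galactosylceramides near 832.7 and 850.7, if a myelin marker would answer your question.

Before comparing grey and white matter, run one section frozen hydrated. You should see 369 throughout, but if the columns aren't clearly brighter than the horns, migration may be why.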